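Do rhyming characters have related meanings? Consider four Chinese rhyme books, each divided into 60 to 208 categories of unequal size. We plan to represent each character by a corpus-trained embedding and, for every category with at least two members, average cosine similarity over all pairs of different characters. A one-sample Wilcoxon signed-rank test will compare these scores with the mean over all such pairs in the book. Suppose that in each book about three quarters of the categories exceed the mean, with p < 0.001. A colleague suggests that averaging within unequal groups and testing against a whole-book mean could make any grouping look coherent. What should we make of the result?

I can test the colleague's suggestion by imagining characters dealt at random into categories of the same sizes. Every pair within a category is then a random pair from the book, so each category's expected score is exactly the whole-book mean, whether it has two members or two hundred. Size changes the variance but leaves the expectation alone. Including self-pairs would inflate small categories, but those are excluded.

I then wonder about the Wilcoxon test, which assumes independent differences distributed symmetrically about zero. Small categories could have skewed scores, and all scores share a baseline. To explain this result, however, those features would have to push three quarters of random categories above their own expectation. Cosine similarities usually have a tail of unusually similar pairs, which would leave slightly fewer than half above the mean, and averaging reduces the skew anyway. The baseline rests on so many pairs that the dependence is weak. With 60 categories, chance gives roughly 30 above the mean, give or take four, against about 45 observed, and the larger books are more decisive still. Shuffling characters while preserving category sizes would demonstrate this directly, and I would expect about half.

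My remaining question is what the similarity reflects. Embeddings trained heavily on verse could pick up rhyme itself, although in a general, mostly prose corpus I would expect that contribution to be small. Related words and characters sharing a phonetic component can also share both rhyme and meaning, but that would help explain the association without making it false.

I would accept the result: rhyming characters are, on average, more similar in meaning as these embeddings measure it, and unequal group sizes do not manufacture that pattern. The effect could still be small, so I would report the cosine difference alongside the p-values, without claiming that rhyme causes the relatedness or that books sharing many characters are fully independent confirmations.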